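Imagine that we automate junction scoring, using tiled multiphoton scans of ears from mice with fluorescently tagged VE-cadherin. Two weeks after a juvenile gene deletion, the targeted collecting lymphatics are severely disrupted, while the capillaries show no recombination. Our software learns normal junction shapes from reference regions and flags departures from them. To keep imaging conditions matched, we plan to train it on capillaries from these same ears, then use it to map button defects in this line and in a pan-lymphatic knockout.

Take your training capillaries from tamoxifen-treated control littermates instead. Within two weeks, collector damage alone can disturb buttons in the genetically intact capillaries upstream, so our original plan could teach the software that a defect is normal. Treat every mutant capillary as test data, comparing button length, spacing and orientation per animal. Inspect the images too, since the frequency of this effect has not been measured. And if the software flags capillaries in the pan-lymphatic knockout, withhold any claim of cell autonomy until deletion with healthy collectors reproduces the defect.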